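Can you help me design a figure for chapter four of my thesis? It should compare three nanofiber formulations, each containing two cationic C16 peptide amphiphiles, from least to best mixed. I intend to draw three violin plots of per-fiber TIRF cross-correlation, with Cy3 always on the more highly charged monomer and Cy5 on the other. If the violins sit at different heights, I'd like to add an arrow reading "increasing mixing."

Each point in those violins comes from comparing two dyes' intensities along a labeled fiber. In this system, interchanging the dyes changes the mean and distribution, so a violin's height and shape partly reflect your labeling choice.

Why would that happen? The dyes might disturb each monomer's assembly differently, though optics or preparation differences could also be responsible. The figure needs the same treatment whichever it is.

Base the arrow on two panels from unlabeled, premixed, fully assembled samples. In one, plot CD near 220 nm against composition at 40 µM total, with the line joining the pure signals. Clear deviation suggests mixing. In the other, plot each monomer's fully deuterated fraction, resolved by mass, over minutes to days after diluting 4 mM equimolar and pure fibers 100-fold into D2O. Check that fibers persist. Converging curves suggest mixing.

For violins to support an order, first image both assignments in several parallel, independent preparations and compare the shift in preparation means with repeat variation. Otherwise, show micrographs for coarse structure and caption the arrow "inferred qualitative order."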